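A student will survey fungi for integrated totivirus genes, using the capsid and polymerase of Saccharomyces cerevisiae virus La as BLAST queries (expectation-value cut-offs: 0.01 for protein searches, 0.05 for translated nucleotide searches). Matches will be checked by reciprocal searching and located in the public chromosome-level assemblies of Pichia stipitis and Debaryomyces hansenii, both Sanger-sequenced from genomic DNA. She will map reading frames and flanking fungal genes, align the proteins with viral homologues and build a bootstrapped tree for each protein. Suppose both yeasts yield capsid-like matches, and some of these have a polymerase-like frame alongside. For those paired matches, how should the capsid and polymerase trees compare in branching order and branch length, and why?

Let's start with what a pair represents. In a totivirus, capsid and polymerase sit next to each other on one RNA. If we find them together in a chromosome, they most likely arrived in one event and were inherited together, so they share a history. Their rates need not match, because polymerase must preserve its catalytic motifs, while capsid sequence can change considerably and still fold into a shell.

Now, protein tree methods assume correctly translated, alignable sequences evolving under reasonably consistent constraints. Do we have those? Both yeasts read CUG mainly as serine, so the standard code would give us some false leucines. That affects roughly a percent or so of residues, far too few to rival the divergence between these proteins. We can simply use the alternative yeast nuclear code for the integrated copies.

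We should also ask whether the copies still work. A decaying polymerase beside a capsid retained by the host could acquire the longer terminal branch. But to reverse the overall pattern, that decay would have to outweigh the long viral history separating the sequences, and nuclear DNA mutates far more slowly than viral RNA. We would expect local exceptions, and her reading-frame maps will flag stops, truncations and frameshifts that could distort an alignment.

So we expect broadly the same branching order in both trees, with the paired yeast sequences falling among the totiviruses beside the same relatives, because the two genes travelled together. We expect generally longer branches in the capsid tree, because capsid is less constrained, and probably weaker support at its deep nodes. She should compare trees pruned to the same paired loci and viruses, in substitutions per site. Weakly supported disagreements are probably noise, and only a strongly supported conflict would point us towards recombination or separate origins.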